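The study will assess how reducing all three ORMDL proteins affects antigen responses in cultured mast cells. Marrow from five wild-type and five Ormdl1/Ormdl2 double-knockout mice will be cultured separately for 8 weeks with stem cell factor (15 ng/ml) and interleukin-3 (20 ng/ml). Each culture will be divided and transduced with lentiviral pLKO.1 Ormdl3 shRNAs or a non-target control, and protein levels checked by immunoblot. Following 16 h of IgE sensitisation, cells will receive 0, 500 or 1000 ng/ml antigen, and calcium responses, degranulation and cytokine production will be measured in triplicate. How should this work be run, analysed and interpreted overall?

Consider what your cells go through before they meet antigen. After eight weeks in cytokines, they encounter virus, usually puromycin, and then days of rising sphingolipid synthesis as their remaining ORMDL falls. The most depleted cells could die or be outgrown, leaving weak knockdowns. That would need substantial selective loss, which viability counts and an immunoblot at the time of assay would reveal. Your non-target controls share the transduction stress.

They then spend sixteen hours binding IgE, followed by washing and dye loading or transfer. Cells lacking the ORMDL brake might already be secreting, so that a raised baseline resembles, or masks, a stronger antigen response. Your zero-antigen wells measure this directly. Keep cytokine conditions and waiting times identical, and report basal release and total granule content separately.

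Finally, antigen crosslinks their receptors within seconds. Both doses may be near or beyond the optimum, depending on the conjugate, which could conceal a change in sensitivity. They still test responses to strong stimulation, and a lower dose is only needed if you want to make claims about threshold.

None of this undermines the design, so I would run it as a two-by-two comparison of genotype and knockdown. Confirm comparable KIT and FcεRI expression, use at least two shRNAs separately, and assay soon after recovery from selection. Record calcium immediately, β-hexosaminidase release at about 30 minutes and secreted cytokines after several hours. Average the triplicates and fit genotype, shRNA and dose with mouse as a random effect, giving five animals per genotype. Since ORMDLs overlap in function and ORMDL3 appears to restrain mast cell activation, I would expect the strongest responses with all three reduced, although the readouts may differ. The genotype-by-knockdown interaction tests for compensation, and sphingolipid measurements would confirm functional depletion. Interpret the result as ORMDL3 reduction on an ORMDL1/2-null background.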